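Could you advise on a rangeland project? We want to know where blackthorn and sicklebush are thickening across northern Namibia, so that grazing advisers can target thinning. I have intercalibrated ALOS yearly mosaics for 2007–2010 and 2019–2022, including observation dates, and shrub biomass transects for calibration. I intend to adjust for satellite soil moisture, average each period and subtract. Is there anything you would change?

I would replace the moisture adjustment and the equal averaging. A damp overpass in a recent year can resemble a whole belt of encroachment. Such belts may correlate poorly with moisture, probably in part because the mosaics were adjusted before release.

Pair every early year with every late year at hectare resolution, calculating 100 × (late − early) / (early × years elapsed) in linear power. Take a window about four paths wide and group each map's pixels by days between observations.

For every group, find the 25th and 75th percentiles of change and the proportion of woody pixels beating the median of all pairs. Mark groups in the top or bottom tenth on any measure. Repeat in one-third-window steps, rejecting areas marked more than half the time.

Now build both period means, weighting each year's values and dates by its retained pairs. Convert to shrub biomass and annualise the difference.

The usual woody cutoff, 10 Mg C/ha, comes from woodland and may exclude much of your scrub, so test alternatives. Make sure the belts weaken while farms known to have been thinned still stand out.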